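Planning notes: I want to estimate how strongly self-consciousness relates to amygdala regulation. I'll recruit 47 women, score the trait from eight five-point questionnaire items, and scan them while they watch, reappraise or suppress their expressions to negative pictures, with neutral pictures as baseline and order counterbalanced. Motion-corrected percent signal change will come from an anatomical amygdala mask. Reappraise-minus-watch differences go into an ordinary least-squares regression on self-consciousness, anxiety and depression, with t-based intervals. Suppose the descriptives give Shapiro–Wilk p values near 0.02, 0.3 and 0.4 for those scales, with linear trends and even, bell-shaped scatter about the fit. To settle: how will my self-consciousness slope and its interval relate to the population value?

The Shapiro–Wilk p near 0.02 hints that one scale is non-normal, which is unsurprising for summed five-point items. Could that mislead the t-based intervals? Regression conditions on the predictors and assumes nothing about their normality. What matters is a linear trend with independent, evenly spread, roughly normal errors. I have one difference score per woman, and the scatter about the fit looks as it should. A few extreme scores could dominate the slope, but a bounded scale limits that. I'll keep ordinary least squares. My slope should be an unbiased estimate of the population slope for this questionnaire score, adjusted for anxiety and depression, and an interval of ±2.02 standard errors (43 degrees of freedom) should cover that value in about 95% of such studies.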